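Evidence that something is present overstates success when success requires further steps. Human zinc-finger proteins illustrate this. A preparation can show good tag fluorescence and the correct band on a blot, yet fail to select any recognisable DNA sequence. Why some sources of protein work better is unknown.

Leishmania parasites offer a second example. After certain drug treatments they exclude a death stain and stay fluorescent, but their cultures mostly fail to regrow. Keeping a membrane intact asks less of a cell than dividing does. Neither field's convenient signal tests the ability that matters.

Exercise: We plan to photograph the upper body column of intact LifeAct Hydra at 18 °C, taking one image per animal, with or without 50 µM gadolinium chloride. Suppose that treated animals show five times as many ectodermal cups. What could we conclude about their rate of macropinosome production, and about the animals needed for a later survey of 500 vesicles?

Solution: The cup stands where the band and the intact membrane stood, and engulfment stands where binding and regrowth stood. At steady state, cup number is initiation rate times lifetime, but vesicle production is initiation rate times the fraction closing. Longer-lived cups alone could give this result. Assuming fivefold production could leave the survey with about 100 vesicles.

We could conclude only that cups are more abundant. In intact Hydra, this treatment gives no detectable increase in filled macropinosomes after a 20-minute dextran pulse, although limited evidence leaves room for a modest change. Stalling is a candidate explanation, as is poor acidification hiding a pH-sensitive label. Budget 500 divided by control vesicles per animal, for the same imaged area, and lower that number only if parallel dextran pulses demonstrate a gain.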